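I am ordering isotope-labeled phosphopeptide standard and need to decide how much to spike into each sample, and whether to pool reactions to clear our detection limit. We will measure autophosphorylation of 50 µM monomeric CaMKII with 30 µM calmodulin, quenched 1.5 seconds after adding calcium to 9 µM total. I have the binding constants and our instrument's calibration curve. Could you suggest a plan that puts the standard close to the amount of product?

Both decisions depend on predicting yield kinetically. With calcium this limited and a quench this early, an equilibrium estimate of fully loaded calmodulin can promise 100-fold too much product or worse, even though excluding partly loaded forms from kinase costs severalfold.

Simulate each lobe's calcium binding and release, on and off kinase, with total calcium fixed, followed by subunit pairing and phosphorylation. Multiply the product concentration at 1.5 seconds by sample volume and recovery. Pool enough reactions to exceed your quantification limit, and match the spike to that amount. Run one pilot before ordering, since these predictions lack experimental validation.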